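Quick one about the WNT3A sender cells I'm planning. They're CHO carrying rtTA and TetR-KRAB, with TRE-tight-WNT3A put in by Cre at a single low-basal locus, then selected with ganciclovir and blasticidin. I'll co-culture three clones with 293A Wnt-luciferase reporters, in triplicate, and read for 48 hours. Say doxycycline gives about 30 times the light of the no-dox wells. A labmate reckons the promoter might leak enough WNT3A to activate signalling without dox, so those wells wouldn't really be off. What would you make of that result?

I'd start with what could drive expression in the no-dox wells. rtTA has slight residual activity, and serum can carry tetracyclines. But TRE-tight has little basal activity, there is one copy at a quiet locus, and TetR-KRAB actively represses it without dox. Leak would have to overcome all of that and supply enough WNT3A to stimulate neighbouring cells, which seems unlikely, especially with tetracycline-free serum. Even if every no-dox photon came from leak, it would be only about 3% of the induced light, and the reporter's own background probably accounts for most of that.

Could doxycycline itself raise the light? It can affect mitochondria and growth, but at ordinary inducing doses I can't see that producing anything close to a 30-fold increase.

I'd read the result as strong, dox-dependent WNT3A signalling from senders that are effectively off without induction, particularly if all three clones agree. The ratio alone doesn't prove zero leak, so if you want to state that the baseline is unstimulated, include reporters with parental CHO cells on the same plate. I expect those wells to match your no-dox wells closely, and I wouldn't change the design.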